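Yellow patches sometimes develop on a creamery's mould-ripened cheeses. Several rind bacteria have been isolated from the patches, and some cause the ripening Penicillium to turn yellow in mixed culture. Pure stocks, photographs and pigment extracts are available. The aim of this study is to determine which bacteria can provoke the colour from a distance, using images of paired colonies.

The conventional screen would pair colonies on uniform nutrient agar, but this risks false negatives. Even minimal recipes can build mycelium too dense to colour visibly, perhaps by lowering the inducer available per cell.

We will therefore score only sparse mycelium growing over buffered agar that has no added carbon or nitrogen. Each organism will be inoculated on its own 15 mm plug of suitable medium set into that base, at several spacings.

Because this approach has only qualitative support from another species pair, mould-only plates must first show that Penicillium spreads from its plug without yellowing from starvation.

The outcome will be yellowness on the side facing the bacterium minus yellowness on the far side, recorded before contact and compared with mould-only plates. Weak responses will be retested at lower fungal density before being classed as negative. Candidates will be retested behind a dialysis membrane, and their pigment compared with the existing extracts by LC-MS. Conclusions will apply to plates, since action across a cheese rind needs separate testing.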